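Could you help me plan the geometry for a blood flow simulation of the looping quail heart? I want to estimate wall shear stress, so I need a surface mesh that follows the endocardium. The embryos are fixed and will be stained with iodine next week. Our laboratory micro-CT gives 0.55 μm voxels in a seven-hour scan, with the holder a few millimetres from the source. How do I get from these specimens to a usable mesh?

Long submicron scans near the source heat the specimen, which can blur and deform the single-cell lining that defines your mesh. Settling time does not stop that heating, and drift correction cannot restore shape. At a given flow rate, shear varies roughly with the inverse cube of radius, so small errors matter.

Record the lumen by confocal microscopy before staining, because preparation can shrink it. Set each stained embryo in just-melted cocoa butter in a plastic straw about 4 mm wide. Then cover the specimen's position with a few snug layers of reflective Mylar, which turns away radiant heat while passing X-rays. Fasten it outside the imaged region and check clearance through a full rotation.

After equilibration, compare same-angle projections several minutes apart, adding layers or distance if they move. Evidence for the wrap is only qualitative, so try a spare wrapped first and then bare.

Begin segmentation with a threshold, since the crystalline butter still looks uniform at this scale. Confirm the lining histologically, and check the lumen against your confocal stack before meshing.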